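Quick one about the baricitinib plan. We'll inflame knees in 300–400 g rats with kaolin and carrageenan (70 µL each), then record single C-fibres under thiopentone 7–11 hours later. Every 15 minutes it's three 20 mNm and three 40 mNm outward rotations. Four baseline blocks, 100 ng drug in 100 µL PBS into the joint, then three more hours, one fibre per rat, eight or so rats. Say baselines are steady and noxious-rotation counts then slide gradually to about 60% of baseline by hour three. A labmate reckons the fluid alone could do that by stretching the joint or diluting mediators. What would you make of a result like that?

Your labmate's idea is best tested by following what goes into the joint. A volume of 100 µL is substantial for a rat knee, but this one has already been swollen for hours. Pressure will peak at injection and fall as the capsule relaxes and fluid drains. Stretch should therefore act within the first block or two, and would more likely increase firing. Dilution is also greatest at once, and it mostly affects the cavity, while the nerve endings sit in tissue that keeps making mediators. To explain your result, either effect would have to keep growing for three hours as its cause faded, which is unlikely.

The drug starts at about 2.7 µM. Some is diluted by effusion, some binds protein and some leaves in blood and lymph, but even a tenfold dilution leaves it well above its nanomolar potency at JAK1 and JAK2. What escapes amounts to only about 0.3 µg/kg, so any action should be local. Much of it may be gone by hour three, but interrupting cytokine signalling can unwind sensitisation slowly and outlast the peak concentration.

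Finally, the signal has to reach your spike count. A tiring fibre or deteriorating recording could also produce a slow decline, and this is a more credible rival than the fluid. However, an hour of steady baseline argues against a drift of roughly 13% per hour, the rotations are well spaced, and this inflammation is normally sustained at that stage. Check that spike shape and blood pressure hold up.

I would read a gradual fall to 60% across these rats as most likely a local baricitinib effect that partly reverses mechanical sensitisation. A PBS-only group on the same schedule would measure any contribution from time and injection, and I would expect it to stay near baseline. The result would not tell you whether the drug acts on the fibre itself or on neighbouring inflammatory cells.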